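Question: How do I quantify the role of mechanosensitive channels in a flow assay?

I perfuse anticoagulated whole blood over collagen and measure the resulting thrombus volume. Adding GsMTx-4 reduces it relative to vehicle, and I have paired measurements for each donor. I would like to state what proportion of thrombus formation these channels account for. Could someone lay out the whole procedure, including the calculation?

Best answer: Your pairs can overstate that proportion. GsMTx-4 at 2.5 µM also suppresses calcium responses through the ATP receptor P2X1 by around 40%. P2X1 stays functional in whole blood and contributes to thrombus growth, so you need to measure the peptide's effect with that receptor already blocked.

1. Validate the blocker. Load washed platelets with Fura-2, and include external calcium and 0.32 U/mL apyrase, which prevents P2X1 desensitisation. Confirm that 1 µM NF449 abolishes the response to 10 µM α,β-methylene ATP. Try your GsMTx-4 dose in this assay too.
2. Make four solvent-matched aliquots from every donor: vehicle (C), 2.5 µM GsMTx-4 (G), 1 µM NF449 (N) and both (NG). Thirty seconds of pretreatment with GsMTx-4 is sufficient.
3. Perfuse them and measure volumes. The decisive comparison is NG against N. A smaller NG shows that GsMTx-4 does something besides inhibiting P2X1.
4. Work out 100 × (1 − NG/N) donor by donor for the percentage inhibited under P2X1 blockade. Add 100 × (N − NG)/C for the same loss relative to untreated blood, and say which is which. Neither figure's gap from your original estimate purely measures off-target action, because pathways can overlap and NF449 leaves less thrombus to inhibit.
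5. Inspect N against C. A fall of about a third is plausible, though the evidence for that size is limited. If you see none, check for desensitised receptors or inactive NF449, particularly if you use recalcified citrated blood instead of PPACK.
6. Test shear dependence using collagen-induced aggregation in a stirred suspension, which GsMTx-4 should leave intact.

Describe your result as the P2X1-independent, GsMTx-4-sensitive component. Piezo1 is the likeliest channel behind it, but only genetic evidence can establish that.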